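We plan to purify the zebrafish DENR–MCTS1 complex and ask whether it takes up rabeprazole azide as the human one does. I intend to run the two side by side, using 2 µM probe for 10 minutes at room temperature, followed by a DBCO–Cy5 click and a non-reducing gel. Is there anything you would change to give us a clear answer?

Put N-ethylmaleimide (NEM) in with the probe, starting at 1 mM. Without it, even human DENR gives a dim, smeared band, so you could overlook real labelling. Although NEM attacks cysteines, the human zinc site still labels, and its band is visibly stronger and cleaner, albeit without quantification.

The benefit may not carry over to zebrafish, and it is unclear for either complex whether early addition beats a quick quench afterwards. Test both timings with dye-only lanes. For living cells, keep blocking last. For your purified fish protein, quench straight afterwards unless early NEM gives the better band.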